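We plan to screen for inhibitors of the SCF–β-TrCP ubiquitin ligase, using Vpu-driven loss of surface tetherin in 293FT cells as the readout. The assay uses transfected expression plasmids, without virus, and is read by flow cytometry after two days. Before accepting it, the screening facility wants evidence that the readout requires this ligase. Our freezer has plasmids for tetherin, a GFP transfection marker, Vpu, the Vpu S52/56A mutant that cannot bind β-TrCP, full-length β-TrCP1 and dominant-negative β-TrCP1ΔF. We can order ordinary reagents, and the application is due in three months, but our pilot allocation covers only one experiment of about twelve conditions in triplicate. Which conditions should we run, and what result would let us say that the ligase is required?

Your freezer suggests a ready experiment: show that Vpu lowers surface tetherin, that S52/56A doesn't, and that ΔF restores it while full-length β-TrCP1 does not.

Yet suppose all that worked, and true ligase inhibitors later failed to score. The likeliest explanation is that both tools act on the same patch of Vpu. The mutant removes its phosphoserines, and ΔF occupies them. That region also supports interactions with trafficking machinery, and Vpu can hold tetherin inside the cell without degrading it. Both tools could therefore restore surface staining even if ubiquitination were dispensable, though labs have reported mixed results on how much Vpu needs this ligase to counter tetherin. Because you are reading surface tetherin, I consider that a serious risk.

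Unequal transfection worries me less, since you can gate on matched GFP. General effects on tetherin expression can be handled by pairing every treatment with its own no-Vpu control. What you lack is a way to remove the ligase without covering Vpu, and three months is ample time to order one.

That means siRNAs against both β-TrCP1 and β-TrCP2, since either may suffice. Targeting untranslated regions absent from your plasmids lets you add back full-length protein or ΔF. Both bind Vpu, but only the former recruits the rest of the ligase. MLN4924 then tests whether chemically disabling cullin ligases moves the readout, although alone it couldn't identify which one matters.

I would run six treatments, each with and without Vpu, in triplicate: control siRNA, double knockdown, an independent double knockdown, the first knockdown plus full-length β-TrCP1, that knockdown plus ΔF, and control siRNA plus MLN4924 for the final overnight period. Confirm depletion of both paralogs in cells from those wells, and exclude dying cells.

Call the ligase required if both knockdowns and the drug largely abolish Vpu-dependent loss, and full-length protein reinstates it while ΔF fails. If most of the loss survives good depletion, don't screen with this readout. I'm fairly confident in that test, but I expect only partial dependence, so the assay may well fail it.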